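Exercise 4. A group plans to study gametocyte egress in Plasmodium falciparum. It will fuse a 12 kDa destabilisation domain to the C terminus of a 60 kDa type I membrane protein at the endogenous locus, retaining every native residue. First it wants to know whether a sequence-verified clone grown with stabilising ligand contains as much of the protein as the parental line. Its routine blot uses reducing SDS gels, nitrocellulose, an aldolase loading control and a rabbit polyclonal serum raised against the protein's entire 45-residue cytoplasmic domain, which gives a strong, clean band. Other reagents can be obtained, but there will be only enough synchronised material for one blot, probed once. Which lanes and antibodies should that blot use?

The group wants to read band intensity as protein amount, which works only if a tagged molecule gives the same signal as an untagged one. A type I membrane protein has its C terminus in the cytoplasm, so the new domain is attached directly to the 45 residues that the serum recognises.

At first that seems safe. Every native residue remains, the serum is polyclonal, and SDS should unfold the tag enough to stop it covering the tail. However, the fusion turns the free terminal carboxyl group into a peptide bond, which denaturation cannot undo. A short immunogen may offer only a few dominant epitopes, and its free end can be one of them. We do not know that this serum depends on that end, but a strong parental band cannot exclude it. A weaker tagged band could then mean either less protein or poorer recognition, with no second probing to decide.

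An antibody against the tag would not help, because it cannot see the parental protein. The ectodomain, however, is unchanged in both lines and lies away from the junction.

Other worries are smaller. Proteins of 60 and 72 kDa should transfer similarly to nitrocellulose, and both run well clear of aldolase at about 40 kDa. Synchronisation allows the stages to be matched, and giving both cultures the ligand balances its general effects. A lane without ligand would address knockdown, which is a later question.

I would therefore probe once with an ectodomain antibody mixed with anti-aldolase, leaving out the tail serum. Beside the markers, load the ligand-grown clone and the stage-matched, ligand-treated parent at equal parasite numbers, with half and quarter parental loads to show that the signal tracks amount. Beforehand, confirm that the new antibody recognises reduced, denatured protein specifically, using unsynchronised parental material containing the expressing stage. Then compare the 72 and 60 kDa bands after normalising to aldolase. I cannot say that the old serum would have misled them, but I am confident that this is the more interpretable use of their only blot.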